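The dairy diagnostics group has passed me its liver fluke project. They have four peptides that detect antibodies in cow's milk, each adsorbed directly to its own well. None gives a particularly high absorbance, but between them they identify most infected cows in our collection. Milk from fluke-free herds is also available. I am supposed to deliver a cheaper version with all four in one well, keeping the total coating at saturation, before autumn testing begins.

What worries me is that none of the four is strong. Sharing a well tends to pull a sample's signal below what its best peptide gives, and these cows have little margin above the cutoff. Extra peptide is unlikely to rescue them, because the surface is already full and the presumed problem is too few identical neighbors for both antibody arms to grip.

Directly coated pairs do well in some hands and badly in others, and I cannot assume that milk behaves like serum. I need a direct check.

I will coat the four singles, the best two at half the total each, and all four at a quarter each. The same milks, including barely positive ones, will go across every coating with one conjugate and substrate. I will subtract each milk's uncoated-well signal, let the fluke-free samples define a separate cutoff for each coating, and count cows gained and lost at equal specificity.

The winner gets retested on new cows against the four-well assay and the best single peptide. If it misses too many, I will recommend staying with four wells while we look for stronger epitopes.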